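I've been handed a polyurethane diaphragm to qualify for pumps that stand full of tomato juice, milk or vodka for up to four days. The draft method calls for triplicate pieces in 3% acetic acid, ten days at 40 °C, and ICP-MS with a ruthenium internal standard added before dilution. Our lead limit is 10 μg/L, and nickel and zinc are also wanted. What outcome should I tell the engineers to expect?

Dilution errors are an obvious concern at these levels, but the ruthenium will correct for them. More troubling is that three quite different fluids have been collapsed into one supposedly extreme case. This works only if the same liquid is the strongest extractor of everything in the material. Where ingredients differ in solubility, there may be no such liquid.

Acid covers the tomato juice, and will probably show zinc at its highest. Lead could come out at a few tenths of a microgram per litre, and I'd be tempted to promise a pass all round. Yet milk and vodka would be untested, and the error could lie on the unsafe side. Perhaps alcohol draws out organic additives with metal attached, though I can't take that as proven.

What is established is that some elastomers release far more lead or nickel into 50% ethanol than into acetic acid. Lead can go from almost nothing to several times our limit. Other formulations run the opposite way, and knowing that this is polyurethane doesn't tell me which I have. I'll tell the engineers that the outcome is open, and add three fresh pieces in 50% ethanol, at 2 mL per cm², with their own blanks. Both sets get the whole ten days, since a clean first day can precede a failure. For each metal, I'll base the verdict on the liquid that releases more.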